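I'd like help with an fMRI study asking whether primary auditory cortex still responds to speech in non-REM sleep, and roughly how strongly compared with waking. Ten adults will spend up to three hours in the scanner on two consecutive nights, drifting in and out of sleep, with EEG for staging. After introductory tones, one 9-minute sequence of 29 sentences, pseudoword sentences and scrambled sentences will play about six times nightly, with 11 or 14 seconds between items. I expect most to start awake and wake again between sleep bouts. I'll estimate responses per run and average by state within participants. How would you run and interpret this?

Let's start with what touches the sleeper. The EEG cap and padding can shift the headphones, changing the delivered sound, so we check fit and audibility before and after. Scanner noise masks speech, but does so in both states. The tones and sentences can also trigger K-complexes or arousals, so we stage around each item, exclude awakenings, and compare trials with and without K-complexes.

Next, replaying one sequence could produce habituation that masquerades as a sleep effect. That would require substantial adaptation and wakefulness confined to early runs. Here, each item recurs only after nine minutes or more, primary cortex responds robustly to familiar sounds, and later awakenings and a second night help separate order from state. We can check early against late waking runs, but I expect little distortion.

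So we run it as planned, defining primary auditory cortex independently and averaging only runs with a stable state, splitting mixed ones by stage. We compare percent signal change within participants. I expect a clear non-REM response, similar to waking or modestly smaller, although ten people cannot establish equality. That would show speech still drives primary cortex; any claim about comprehension would need the contrasts with pseudoword and scrambled sentences.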